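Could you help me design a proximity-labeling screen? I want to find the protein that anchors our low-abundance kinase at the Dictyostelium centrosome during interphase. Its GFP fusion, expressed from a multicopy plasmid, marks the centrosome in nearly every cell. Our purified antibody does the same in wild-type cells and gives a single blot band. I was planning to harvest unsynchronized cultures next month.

Images like yours can arise from permanent residence, or from two unrelated errors: excess fusion occupies the centrosome at the wrong times, and the antibody recognizes a structural protein hidden within that band. Matching pictures therefore cannot establish that an interphase anchor exists.

Before screening, knock mNeonGreen into the kinase's own gene, verify that the line is healthy, and film divisions alongside red tubulin. If it is dim, double the tag and leave expression alone. Target your screen to the stages showing signal. Cross-reaction is only a possibility, so stain depleted cells to check.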